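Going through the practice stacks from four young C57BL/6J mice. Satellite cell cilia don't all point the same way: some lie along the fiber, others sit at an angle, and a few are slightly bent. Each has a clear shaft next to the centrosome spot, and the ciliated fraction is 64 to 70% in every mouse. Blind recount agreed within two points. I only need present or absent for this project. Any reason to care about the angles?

No, you can ignore the angles for this project. Satellite cell cilia vary in orientation, and slight bends are normal for a thin, flexible structure in tissue that has been fixed and mounted. A clear shaft beside the centrosome is the right criterion, and 64 to 70% across four mice with a blind recount within two points says your scoring is working.

Orientation only affects how easy a cilium is to see. One pointing toward the objective can look like a dot in a maximum projection, so scroll through the slices before calling a cell negative.

For the real samples, I'd carry on as you are:

- Write down your current rule, counting straight, angled and bent shafts alike as present.
- Keep the same objective, z-step and staining conditions across groups.
- Score blind, aiming for 50 to 100 satellite cells per animal, and report one percentage per mouse.

Save a few of these practice images, including a bent cilium and a clear negative, as a reference to keep your calls consistent. Then go ahead with the experiment.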